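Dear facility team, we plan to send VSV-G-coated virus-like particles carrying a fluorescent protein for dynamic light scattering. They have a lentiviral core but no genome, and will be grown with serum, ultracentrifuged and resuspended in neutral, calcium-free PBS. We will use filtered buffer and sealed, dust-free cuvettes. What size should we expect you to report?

Dear colleagues, dust is the customary concern, but your buffer and cuvettes take care of that.

More relevant is that we assign one diameter to anything diffusing as a whole. Unresolved neighbours make units seem fewer and bigger. Something comparable probably happens when neural responses are sorted and closely related groups merge, hiding some of the variables encoded. Here, several particles could pass for one, and you might conclude that your cargo had disrupted assembly.

Ordinary VSV-G lentiviral vector self-aggregates in this buffer when little serum remains per virion, and can peak near 400-500 nm instead of 100-150 nm. Your particles share its coat, so I suspect they will too, although that needs testing.

Please include some serum and a mock preparation. We will add up to 10% serum at several particle dilutions, staying below pH 7.4. If the particles behave like vector, the large peak should diminish as the serum-to-particle ratio climbs. As serum itself scatters, we will also check that the treated sample passes a 0.2 µm filter with its signal intact.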